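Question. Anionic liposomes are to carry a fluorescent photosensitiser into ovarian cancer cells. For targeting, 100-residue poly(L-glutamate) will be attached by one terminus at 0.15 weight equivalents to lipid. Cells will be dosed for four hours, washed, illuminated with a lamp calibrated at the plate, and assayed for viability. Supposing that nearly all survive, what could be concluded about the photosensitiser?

Model answer. Faulty light delivery is the familiar explanation, but calibration at the plate makes it unlikely.

The experiment judges a cargo while taking its carrier's performance on trust. A surface polymer does not necessarily keep its targeting behaviour when its attachment changes. Closely packed chains projecting from a particle probably form a watery barrier, which can block even the contact that the naked particle would make.

Here the polymer is end-grafted near its loading limit. In one ovarian cancer line, that reduces association to about a tenth of the bare level, whereas adsorption over poly(L-arginine) multiplies it by about ten. Much less photosensitiser than intended may remain after washing, so a potent compound could be rejected as inactive. The effect must be established for each pairing of coat and cell, because grafted hyaluronan can enhance uptake in CD44-rich liver cancer cells.

Survival alone therefore says little about potency, since the targeting coat may be acting as a shield. Load the same compound into bare, grafted and layered liposomes, and measure cell fluorescence at equal doses, corrected for background and particle brightness. Use microscopy to distinguish surface binding from uptake, and then illuminate all three groups. Killing with bare or layered carriers, alongside low association of the graft, would point to failed delivery.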